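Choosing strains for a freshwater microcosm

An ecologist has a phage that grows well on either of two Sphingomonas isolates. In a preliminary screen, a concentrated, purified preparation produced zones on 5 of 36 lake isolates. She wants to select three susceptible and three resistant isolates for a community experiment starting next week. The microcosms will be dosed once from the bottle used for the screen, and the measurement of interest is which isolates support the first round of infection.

A hasty selection would count all five zones as proof of infection. Concentrated phage can clear a lawn without multiplying, so the candidates need the usual dilution assay.

The screen is nevertheless the right starting point. A narrow range becomes a poor forecast when the phage to be used has been produced by a different strain from the phage that was tested. The range can then shift severalfold with no change in sequence. Here the screen and the dose come from one bottle, and only the first round of infection is of interest. The particles have the same history in both, so there is no reason to prepare a stock on the second host.

The selection proceeds in the standard way.

1. Titre the bottle on the strain used to produce it, which serves as the reference. This also reveals any loss during storage.
2. Grow the five positive isolates and several negative ones, using a medium and temperature as close as practical to those of the microcosms.
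3. Plate tenfold dilutions from the bottle on each isolate and on the reference, in triplicate, with buffer controls.
4. Count separate plaques and calculate each titre as the plaque count divided by the product of the volume plated and the dilution.
5. Divide each titre by the reference titre to obtain the efficiency of plating. Record clearing without separate plaques as inhibition only.
6. Choose the three isolates with the highest efficiencies as susceptible, and three with neither zones nor plaques as resistant. If fewer than three give plaques, screen more isolates.
7. Keep the bottle under its normal storage conditions and confirm its titre before dosing.

These assignments can be applied directly to the planned experiment. The report should identify the lot and its producing strain, as for any phage preparation.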